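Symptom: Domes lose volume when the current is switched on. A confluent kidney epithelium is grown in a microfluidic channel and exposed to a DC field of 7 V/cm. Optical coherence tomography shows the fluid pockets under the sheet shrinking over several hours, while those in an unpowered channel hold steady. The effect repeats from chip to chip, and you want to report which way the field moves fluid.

These traces arise from two processes: fluid transport and field-driven migration of the sheet, which probably breaches dome rims. Migration can turn filling into deflation, however many chips you run.

Titrate the PI3K inhibitor LY294002 until migration stops, starting near 25 µM; doubling that can reverse migration. Track cells around each dome, and keep only stationary regions, using a cutoff set from unpowered chips, blind to volume. Compare these domes with drug-treated, unpowered controls.

Expect inflation, since lumens appear to fill whichever surface faces inward. Evidence is narrow, so confirm that shrinkage gives way to swelling as local speed falls.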